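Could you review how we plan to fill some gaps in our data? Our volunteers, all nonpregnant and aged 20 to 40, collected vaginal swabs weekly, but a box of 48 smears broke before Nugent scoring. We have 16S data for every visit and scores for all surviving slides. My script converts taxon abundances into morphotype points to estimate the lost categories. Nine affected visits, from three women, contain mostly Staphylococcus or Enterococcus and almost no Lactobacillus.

Your script will probably place those nine visits one category too high. It awards four points for absent lactobacilli and nothing for cocci, yielding an intermediate result, whereas smears from such communities most commonly score 0–3. Base the estimates on paired observations instead.

1. Harmonize taxon names with the VALENCIA reference. Assign each visit to the centroid with the highest Yue–Clayton similarity, Σpq / (Σp² + Σq² − Σpq), using sample proportions p and centroid proportions q. Review doubtful assignments.

2. Tabulate the surviving scores by subtype, confirming that they were read without knowledge of the sequencing. Give each IV-C subtype its own row, and count women as well as visits.

3. Estimate missing categories from the appropriate row. If you have too few pairs for Enterococcus (IV-C2) or Staphylococcus (IV-C4), take 0–3 as the likeliest category.

4. Flag these values as imputed, and rerun your analysis with higher categories substituted.

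That last check matters because evidence for these uncommon communities is too sparse to supply precise probabilities, and your nine visits represent only three people.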